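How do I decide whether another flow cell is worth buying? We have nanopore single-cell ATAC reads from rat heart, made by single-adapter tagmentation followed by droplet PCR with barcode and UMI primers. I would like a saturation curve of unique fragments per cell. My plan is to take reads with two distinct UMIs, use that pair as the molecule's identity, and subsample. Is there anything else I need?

Fix the input first, or your curve will describe only about a tenth of your usable reads. In this design, most dual-barcode reads normally carry the same UMI twice. The likely reason is that a strand's complementary adapters pair, allowing its untagged end to copy its own tag. Around 80% is a reasonable expectation, but it rests on one platform, so check yours.

Reverse-complement one end's tag and reconcile the cell barcodes, holding out irreconcilable pairs as possible chimeras. Make a histogram of the edit distances between paired UMIs. Separate the peak at zero and its error shoulder from the broad unmatched peak, using a threshold that rarely admits UMIs shuffled within a cell. Use matched copies to correct one another, and keep the unmatched and single-barcode reads as well.

Next, define a molecule by cell barcode and insertion coordinates. Repeated priming can attach new UMIs to the same fragment, so counting UMI pairs could exaggerate complexity.

Now subsample all retained reads, deduplicate each subsample, and plot median fragments per cell against depth. More sequencing will help if the curve is still climbing steeply.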